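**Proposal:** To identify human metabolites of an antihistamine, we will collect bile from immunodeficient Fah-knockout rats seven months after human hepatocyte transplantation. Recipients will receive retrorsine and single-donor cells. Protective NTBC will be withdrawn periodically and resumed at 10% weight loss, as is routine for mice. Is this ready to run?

**Review:** The resumption criterion is a landmark taken from a different kind of animal, and landmarks encode the physiology of their source. The depth at which slow brain waves reverse polarity in adult rats, for example, misplaces electrodes in pups, whose immature circuits put the reversal deeper.

This proposal likewise credits rats with a mouse's endurance. They actually survive only about ten days without NTBC, and weight loss is a poor gauge of their liver damage. Most would probably die before any bile was collected.

Please substitute dated water changes, starting one week before transplantation: seven days at 0.2 mg/L, then four at 5 mg/L, repeated throughout. The supporting evidence is limited, and nine-day phases kill roughly half, so verify tolerance in untransplanted colony mates first. Retain weight and clinical signs for early rescue and humane endpoints.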